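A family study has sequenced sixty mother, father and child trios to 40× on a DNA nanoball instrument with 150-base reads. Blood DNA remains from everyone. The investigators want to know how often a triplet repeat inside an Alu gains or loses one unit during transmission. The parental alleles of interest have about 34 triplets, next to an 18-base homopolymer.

Shotgun reads start roughly at random, so each allele receives about (C/2) × (R − L − 2F)/R spanning reads. Depth C = 40, read length R = 150, tract length L = 120 and flank F = 10 give barely one. Alu flanks reduce that further, so most carriers could be miscalled.

Therefore, reserve the genomes for SNP haplotypes and sequence long-read amplicons deeply from every family member. Depth averages away noise but preserves bias, so keep one basecalling model and independently size a subset before calling counts exact.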